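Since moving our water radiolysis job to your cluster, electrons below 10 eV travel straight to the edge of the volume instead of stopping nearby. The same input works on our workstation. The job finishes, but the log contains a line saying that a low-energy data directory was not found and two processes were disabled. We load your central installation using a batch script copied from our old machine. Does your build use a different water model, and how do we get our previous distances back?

This looks like a data path problem rather than a different water model. With those two processes disabled, electrons below 10 eV probably have nothing left to scatter or stop them. Most likely, the copied script points to a directory on your old machine.

- Remove any old data paths and setup commands from the script, and check your shell startup files too. Start from a clean environment, using module purge if applicable, then load the central installation.
- Print the data path and list its contents from inside a batch job, because compute nodes may see different files from the login node. An old path means something still overrides ours, while an empty value means the variable needs setting.
- If the path is ours but is missing or unreadable, send us the job ID, script and log so we can fix it. Meanwhile, copy your workstation's data to shared storage and point to it after loading the software, provided the versions match.

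Then run a few hundred 5 eV electrons on both machines. The warning should disappear and the distances should agree within statistics. If they stop nearby but still differ, compare software versions, active processes and tracking cutoffs, since defaults can change between releases.

Please rerun every job that logged this warning, as its chemical yields will be unreliable too.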